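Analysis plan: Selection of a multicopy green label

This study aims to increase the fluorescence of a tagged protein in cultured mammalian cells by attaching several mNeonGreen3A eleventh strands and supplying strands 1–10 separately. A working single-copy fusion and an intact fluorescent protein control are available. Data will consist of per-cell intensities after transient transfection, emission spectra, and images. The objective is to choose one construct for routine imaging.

Candidates. Native repeats will serve as the baseline, because four are expected to be scarcely brighter than one. Every candidate repeat will lack the terminal aspartate and two methionines. It will end in one or two added aspartates and carry either phenylalanine or tyrosine at position 12. These edits target predicted hydrophobic association between repeats. All constructs will share glycine-serine spacers and a folded fusion partner.

Primary comparison. Candidates will be ranked as arrays against the native array of equal length. We will not shortlist by single-tag brightness, which can miss interference between copies.

Measurement. Each tag transcript will also express a reference fluorophore. A separately marked large-fragment plasmid will be used in fourfold excess, with total DNA fixed. Brightness B will be the median split-to-reference ratio among marker-positive cells. We will report B(n)/B(1) for n copies and also B(n)/B(intact), since a weak single tag exaggerates the first ratio.

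Acceptance. We will select the brightest array with unchanged emission and no aggregates at high expression. Improvement alone will not prove the proposed mechanism.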